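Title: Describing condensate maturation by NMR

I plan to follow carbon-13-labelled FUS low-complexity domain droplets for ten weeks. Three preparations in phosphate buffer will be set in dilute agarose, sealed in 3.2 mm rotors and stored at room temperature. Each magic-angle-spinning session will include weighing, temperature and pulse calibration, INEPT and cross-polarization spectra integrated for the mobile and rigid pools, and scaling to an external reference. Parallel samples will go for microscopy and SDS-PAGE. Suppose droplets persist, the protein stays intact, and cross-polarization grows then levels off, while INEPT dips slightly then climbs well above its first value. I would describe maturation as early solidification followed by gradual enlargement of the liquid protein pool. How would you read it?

We can start with the bookkeeping. A sealed rotor holds a fixed amount of protein. If the rigid pool grows and stays large while the liquid pool rises well above its starting size, the extra protein must come from somewhere. An initially invisible population could supply it, but so far we have only shown that the signal increased.

Proteolysis would create mobile fragments with strong INEPT signals, but intact protein on gels argues against that. Weighing addresses water loss, while temperature calibration, pulse calibration and the external reference address instrumental drift. Persistent droplets tell us little about amounts, since round droplets can contain solid material.

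What the reference cannot correct is signal per molecule. INEPT transfer depends on coherence surviving its delays, and therefore on molecular motion. In a fresh, crowded FUS condensate, transient contacts can suppress much of that signal. As chains join rigid assemblies, the remaining liquid may become less crowded or less entangled, so fewer mobile chains could give more signal, although not every lab sees INEPT rise during maturation. Flexible segments projecting from fibril cores can also appear in INEPT despite belonging to solid assemblies. Comparing week ten with the first day assumes a constant transfer efficiency, when maturation is likely to change it. Cross-polarization is also weighted by dynamics, so its plateau need not mean conversion has stopped.

I would read this as rigid structure accumulating while the remaining mobile segments probably become more visible, with the size of the liquid pool unresolved. I am quite confident that claiming enlargement risks confusing mobility with amount, though less sure of the mechanism. I would add two measurements at each session: fully relaxed direct-excitation carbon spectra without nuclear Overhauser enhancement, to track total signal and its narrow fraction, and proton and carbon transverse relaxation measurements, to correct INEPT for transfer losses. Even a corrected increase would establish more mobile segments, which need not mean more liquid protein.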